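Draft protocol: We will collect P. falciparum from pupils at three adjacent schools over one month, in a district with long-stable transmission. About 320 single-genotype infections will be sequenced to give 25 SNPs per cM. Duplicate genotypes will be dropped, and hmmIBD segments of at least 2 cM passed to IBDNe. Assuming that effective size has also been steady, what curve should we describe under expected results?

Comments: Mixed infections would ordinarily be the first concern, but the protocol admits only single genotypes. I would look instead at the narrow window of place and time, which favours drawing several offspring of the same parents. A method that fits all periods together has to accommodate their unusual similarity somewhere, and the resulting distortion need not fall in the generation that produced it.

Children living close together may carry sibling parasites, which aren't duplicates and will stay in. Where the error lands is known from simulation: around 20 generations ago. Your steady population could appear to have crashed and recovered.

Expect a broadly level curve, possibly with a dip there, caused partly by segments whose common ancestor lived under 1.5 generations ago. Accurate calling doesn't prevent it. The simulations are few and other groups' experience is uneven, so add these checks.

1. Simulate a constant population with your sample size, recombination rate and marker density, saving the genealogies.
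2. Remove true segments younger than 1.5 generations, and called segments overlapping them in the same pair. Run IBDNe on both sets before and after. If relatives contribute, the dip should shrink.
3. In the school data, where ages are unknown, prune at several thresholds reaching 25–50% sharing. Calibrate this unvalidated shortcut in simulation, as excessive pruning can inflate recent sizes.
4. Stay at 2 cM. Moving to 4 cM keeps the relatives' segments and worsens older estimates.
5. Report the overall trend, labelling any such dip a possible artifact.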